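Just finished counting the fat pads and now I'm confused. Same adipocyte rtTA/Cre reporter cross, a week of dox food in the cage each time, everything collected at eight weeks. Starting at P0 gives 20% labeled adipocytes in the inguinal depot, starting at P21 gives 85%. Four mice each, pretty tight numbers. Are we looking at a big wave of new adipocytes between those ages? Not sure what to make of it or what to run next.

My first suspicion is weaker induction in the newborns. At P0 the pups get dox only through milk, which probably delivers too little, whereas at P21 they eat the food themselves. Tight numbers don't exclude that, especially if each group came from one litter. New adipocytes could contribute, as could lower driver activity in neonates, but eight-week counts can't separate these.

Repeat both pulses, adding a P0 group dosed directly, as your protocol allows. Inject each pup once intraperitoneally with 100 mg/kg dox (10 µl per gram of 10 mg/ml in sterile saline), using a 30-gauge or finer needle and watching for leakage. Keep the dam on 625 mg/kg dox chow from P0 to P7. Dosing her by water or injection still depends on milk. The gain from injecting pups is uncertain in fat, so keep the chow-only group for comparison.

Collect half of each group about two days after dox ends, leaving littermates until eight weeks. Aim for four mice per point from at least two litters, and include no-dox controls to check for leak. Count reporter-positive cells among perilipin-positive adipocytes in the same region, using the lymph node as a landmark, because small neonatal adipocytes are easy to miss.

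If the chow-only P0 group starts near 20%, you have a labeling problem, and better labeling in injected pups points to delivery. If both stay low, check injection technique, pilot repeat dosing and check rtTA expression at that age.

If either P0 group starts near 85% and falls to 20%, that supports substantial addition of new adipocytes, mostly before about four weeks given your P21 result. Confirm with EdU during the second and third weeks, looking later for labeled nuclei in reporter-negative adipocytes. Dox can linger after withdrawal, so treat the timing as approximate.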